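Seeing dye escape from lipid vesicles when gold nanoparticles are added, a hasty reader would credit the particles alone. Yet they cause almost no leakage without the saline used for osmotic balance. Salt possibly stiffens the membrane or clumps the particles, and a salt-only blank reveals nothing.

In light-driven hydrogen production, the error runs the other way. Certain dyes work only as aggregates, and concentrated ascorbate, their electron supply, can dissolve them, probably by replacing their partner ions. Each result depends on an abundant ingredient that was regarded as scenery.

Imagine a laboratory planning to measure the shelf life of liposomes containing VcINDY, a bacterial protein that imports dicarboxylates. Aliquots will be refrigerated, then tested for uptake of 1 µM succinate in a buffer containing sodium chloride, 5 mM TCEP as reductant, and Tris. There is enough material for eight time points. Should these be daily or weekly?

Here too a constant of the recipe is in vast excess, where faint chemical preferences add up. TCEP bears three carboxylates, the groups by which succinate is recognised. Like ascorbate, it probably displaces the rightful occupant, and as with the saline, a blank would not expose it. Even fresh liposomes would appear to have expired.

Although it looks too big to fit, 5 mM TCEP eliminates uptake by this protein. The laboratory should omit it, use at most 0.5 mM, or substitute 5 mM β-mercaptoethanol. After confirming that fresh material matches an additive-free control at the same pH, sodium and potassium, it can sample on days zero, one and three, and space the remaining points according to the decline.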